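Anyone testing a protein against lipids dried onto a membrane would assume that blocking the membrane first is harmless. It can actually wipe out true binding, possibly because the bulky blocker sits over the lipids. Adding blocker and test protein together can recover the signal.

My other reading concerned alpha-synuclein, a nerve-terminal protein that forms aggregates. An antibody directed at the rim of the aggregate core can report empty terminals where one against a distant site still finds protein. Burial is a possible reason. Both assays depend on access as well as abundance.

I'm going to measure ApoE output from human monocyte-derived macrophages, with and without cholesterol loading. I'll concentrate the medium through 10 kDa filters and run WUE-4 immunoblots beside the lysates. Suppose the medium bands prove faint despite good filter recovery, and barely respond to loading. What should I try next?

It would be tempting to load more, but I am comparing protein from different compartments and treatments through a single recognition site. If the obstructed share varies, extra sample just scales up the distortion. Sialic acid would be my equivalent of the blocker or aggregate, and a more decorated secreted pool would look too small. I could miss a real rise in output. Here I can remove the suspected cover enzymatically.

In liver cultures, WUE-4 detects sialylated ApoE poorly despite SDS-PAGE, and sialylation varies with compartment and treatment. Whether this explains faint macrophage bands needs testing. I'll incubate equal portions of each medium and Triton lysate with broad-specificity neuraminidase or buffer alone, starting with an hour at 37°C. The upper bands should collapse into a faster one. I'll run pairs together, recheck linearity, and divide digested by mock signal to get each gain. Then I'll multiply the mock loaded-to-control ratio by the loaded gain over the control gain.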